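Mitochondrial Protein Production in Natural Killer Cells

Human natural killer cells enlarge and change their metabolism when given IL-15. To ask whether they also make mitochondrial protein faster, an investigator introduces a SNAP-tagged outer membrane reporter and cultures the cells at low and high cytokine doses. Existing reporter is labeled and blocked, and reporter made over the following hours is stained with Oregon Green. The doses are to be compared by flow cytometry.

The comparison requires a label that lasts until it is read. Standard staining ends with about 30 minutes at 37°C to release free dye, during which mitophagy continues. In activated mouse CD8+ T cells expressing OMP25-SNAP, this can make fast-clearing cells seem to synthesize little. Whether natural killer cells behave likewise must be checked, since matched timing cannot cancel unequal loss.

Wash the stained cells two or three times in cold buffer and measure an aliquot immediately. Its signal should stand well above tag-negative and freshly blocked controls. If it does not, wash further or reduce the dye. Return other aliquots promptly to 37°C with vehicle or 20 nM bafilomycin A, and measure after 30, 60 and 120 minutes.

For each dose and old-label subset, define S(t) as median fluorescence less the time-matched tag-negative median. If S(t)/S(0) stays near one, keep the standard washout. If it declines, compare synthesis using S(0), which still includes prior turnover. A decline slowed by bafilomycin supports lysosomal clearance, whether by degradation or acid quenching.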